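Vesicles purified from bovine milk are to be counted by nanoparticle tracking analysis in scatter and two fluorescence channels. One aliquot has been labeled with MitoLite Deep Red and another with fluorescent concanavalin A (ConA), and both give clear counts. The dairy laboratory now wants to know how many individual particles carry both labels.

Incubate with MitoLite first, perhaps for an hour, before adding ConA. The reason follows from how counts arise. Observed positive fraction, meaning fluorescent concentration divided by scatter concentration, equals the target-bearing fraction times detection probability. Aliquots share the same target-bearing fraction, so dividing the dual-stained positive fraction by the single-stained one leaves only the change in detectability. Independent dyes would give one. Yet adding ConA simultaneously can push MitoLite's ratio toward zero despite their different targets, erasing double positives too. Evidence is limited, so calculate this ratio for both channels in your milk vesicles.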